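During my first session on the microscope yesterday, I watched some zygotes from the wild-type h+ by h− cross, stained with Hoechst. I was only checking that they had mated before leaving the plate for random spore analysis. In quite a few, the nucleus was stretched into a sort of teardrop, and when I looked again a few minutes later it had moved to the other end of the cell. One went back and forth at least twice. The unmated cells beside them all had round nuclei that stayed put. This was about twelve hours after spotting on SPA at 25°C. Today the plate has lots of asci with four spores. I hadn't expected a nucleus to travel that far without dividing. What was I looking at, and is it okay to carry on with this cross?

You were almost certainly watching horsetail movement, a normal part of meiotic prophase in fission yeast. The cross is fine, so carry on.

After the two nuclei fuse, the telomeres cluster at the spindle pole body, and dynein pulls it back and forth along microtubules, with the nucleus trailing behind as a teardrop. This lasts roughly two hours and helps homologous chromosomes pair and recombine before meiosis I. Twelve hours on SPA is a reasonable time to catch it.

For random spores, give the plate two to three days in total so the asci mature. After glusulase digestion, check that the spores are separate and the vegetative cells are gone, then count and plate about 200 to 500 per YES plate.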